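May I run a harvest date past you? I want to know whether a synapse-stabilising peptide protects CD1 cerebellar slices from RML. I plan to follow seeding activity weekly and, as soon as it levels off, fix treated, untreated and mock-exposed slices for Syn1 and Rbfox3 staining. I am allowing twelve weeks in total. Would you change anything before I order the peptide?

Your harvest is tied to the prion plateau, which arrives near day 77, about two months before Syn1 and Rbfox3 detectably fall. You would have no measurable damage to prevent.

First stain two pilot preparations on days 84, 112, 140 and 168, comparing infected slices, age-matched mocks and infected slices given a known anti-prion compound. Should loss and rescue emerge at days 140–168, test the peptide there, with day 168 primary. Should both emerge earlier, move forward accordingly. If either is absent, postpone the peptide. Allow 24 weeks for this pilot.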